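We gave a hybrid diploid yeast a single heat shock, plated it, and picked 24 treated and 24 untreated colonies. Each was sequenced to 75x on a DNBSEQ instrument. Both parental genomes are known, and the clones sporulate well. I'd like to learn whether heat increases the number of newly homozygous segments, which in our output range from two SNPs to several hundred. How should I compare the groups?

The usual comparison totals every segment per clone, but segments with few SNPs can be diploid miscalls despite deep coverage and careful alignment. These could mask or mimic a heat effect.

Require ten consecutive SNPs before merging, unless a segment is independently confirmed. Because that starting value may not transfer to your instrument, sequence all four spores of a tetrad from several clones in each group. Only 4:0 segregation confirms a segment. Choose the smallest marker count at and above which nothing fails, apply it to both groups, and then compare counts per clone.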